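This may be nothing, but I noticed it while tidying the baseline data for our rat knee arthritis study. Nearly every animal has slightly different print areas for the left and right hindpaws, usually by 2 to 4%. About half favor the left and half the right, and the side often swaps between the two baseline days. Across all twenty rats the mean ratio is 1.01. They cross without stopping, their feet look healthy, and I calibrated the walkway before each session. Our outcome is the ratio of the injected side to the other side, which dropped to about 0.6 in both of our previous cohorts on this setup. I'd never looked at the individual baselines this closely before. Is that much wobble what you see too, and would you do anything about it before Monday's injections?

That much wobble is normal, and I'd go ahead on Monday without changing anything. Print area varies from step to step with speed, paw placement and which edge pixels cross the detection threshold, so 2 to 4% is good agreement. A real asymmetry would tend to stay on the same side in each rat, and a walkway bias would tend to push the group one way. Yours swaps sides and averages 1.01, and the drop you expect is at least ten times the wobble.

Average the two baseline days for each rat, calculating the ratio as the side to be injected over the other side, and keep the same camera and detection settings throughout. There's no need to exclude animals or add another baseline session.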